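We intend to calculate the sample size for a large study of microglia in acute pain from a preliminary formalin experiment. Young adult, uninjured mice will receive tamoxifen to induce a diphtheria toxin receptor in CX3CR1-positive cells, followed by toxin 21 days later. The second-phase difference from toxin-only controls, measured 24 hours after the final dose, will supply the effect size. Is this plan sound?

The timing needs revision. Dorsal root ganglion macrophages can also be depleted at 24 hours, which could inflate the estimate and leave the study underpowered. We will provisionally test on day 3, when their numbers can have recovered ahead of spinal microglia, although the behavioural consequence is unknown.

Pilot mice on days 2 and 3, and all tested mice, will provide dorsal horn and lumbar ganglia for Iba1 and paw skin for F4/80. Phase selectivity will not count as specificity. We will use the estimate only if microglia are depleted and peripheral counts match controls.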